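Whether a protein reaches its workplace can depend on the state of the cell, even when synthesis is faultless. I've been reading about isolated leaf cells, where a protein bound for the chloroplast's internal membranes can stall in the surrounding fluid if the cells are kept dark. In light it arrives, probably because insertion needs a light-driven proton gradient. So a routine incubation can support production while withholding what delivery requires.

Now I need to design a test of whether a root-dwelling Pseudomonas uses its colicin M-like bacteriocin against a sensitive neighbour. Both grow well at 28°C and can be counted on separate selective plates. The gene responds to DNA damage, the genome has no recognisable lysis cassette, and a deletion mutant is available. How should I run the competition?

This protein also has a journey to make, and nothing listed provides for it. Inside the producer it would be stalled like the leaf protein in the fluid, and a comfortably moist plate could be my dark incubation. I'd underestimate killing and might dismiss the gene.

The leaf cells can't tell me what triggers delivery here. For that I have syringacin M of P. syringae: raising transcription isn't enough, probably because the protein stays inside, but drying frees it and suppression appears on regrowth. My strain may differ, so I'll test that.

I'll mix the neighbour 1:1 with producer or mutant and grow them on paper discs on calcium-supplemented King's B for 16 hours. Then I'll dry them for 4 hours at about 33% humidity, transfer them unrinsed to fresh plates, and count 48 hours after spotting. I'll keep undried discs of both mixtures, and if suppression is absent, blot cell-free washes for tagged protein before judging the gene.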